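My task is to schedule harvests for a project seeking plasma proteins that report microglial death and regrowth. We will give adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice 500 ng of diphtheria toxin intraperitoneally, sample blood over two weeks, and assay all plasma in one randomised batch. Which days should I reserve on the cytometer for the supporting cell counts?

Assay drift is the obvious worry, but one randomised batch deals with it. What bothers me is letting marker genes name the source of a whole-body signal. A marker that is distinctive in one setting may cover other lineages in another. Smooth muscle actin identifies activated fibroblasts in injured mammalian hearts, yet in zebrafish hearts it can stain cells lacking a fibroblast reporter.

In our mice, lung interstitial macrophages express both drivers, so proteins from their death or recovery could be mislabelled as microglial. They are removed by 50 ng, around a tenth of the dose known to reduce microglia. At that dose they fall by 12 hours and are restored by day 7, so late counts would falsely reassure me.

I'll reserve days 1, 3 and 7, plus the endpoint, for groups given 0, 50, 150 and 500 ng. Each session will cover brain, lung and any other organ where expression data show both genes.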